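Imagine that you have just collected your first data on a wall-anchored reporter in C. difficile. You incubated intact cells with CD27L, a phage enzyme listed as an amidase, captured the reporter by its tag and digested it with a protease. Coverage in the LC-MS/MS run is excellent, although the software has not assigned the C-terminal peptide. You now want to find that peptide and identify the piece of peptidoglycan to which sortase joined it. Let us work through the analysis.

Your most important decision is what goes on the candidate list. A stem normally has L-Ala, D-Glu, meso-diaminopimelate (mDAP) and D-Ala at positions one to four. Trust the word amidase, and you will start every candidate at L-Ala. Yet this preparation can yield stems starting at D-Glu, making your predictions 71.037 Da too heavy per stem. Annotations can be mistaken, and cells contain other hydrolases.

So first, list every stem with and without position one. Allow glycine fourth, and include dimers with either or both stems trimmed.

Second, end the peptide at the sorting-motif threonine. Add 71.0371 Da per alanine, 129.0426 per glutamate, 172.0848 per mDAP and 57.0215 per glycine. Look first for 372.164, representing positions two to four. Then try 301.127 for positions two and three, 358.149 for the glycine-ending form, and 673.292 for a dimer of the first two.

Third, read the order from fragments, because an untrimmed tripeptide also adds 372.164. Losing 129.043 while retaining alanine, with y ions shifted by 243.122, places glutamate first. Losing 89.048 places alanine at a C terminus. The untrimmed isomer should lose 71.037 and 200.080 instead. Demand several concordant ions that the reporter's residues cannot explain.

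Fourth, check the connections. Threonine-containing y ions carrying only 172.085 identify mDAP as the attachment residue. If the dimer loses its sole alanine from a C terminus, that supports a 3→3 cross-link.

Fifth, compare related species, including coeluting ones. Alanine-free stems corroborate trimming. Something about 18 Da heavier that readily sheds the excess may be a water adduct.

Without fragments, draw the 372.164 stem provisionally with D-Glu first and D-Ala last. Stereochemistry is always inferred. The evidence for trimming is narrow, and whether CD27L or a cellular enzyme is responsible remains open. You could test that on purified, enzyme-free walls.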